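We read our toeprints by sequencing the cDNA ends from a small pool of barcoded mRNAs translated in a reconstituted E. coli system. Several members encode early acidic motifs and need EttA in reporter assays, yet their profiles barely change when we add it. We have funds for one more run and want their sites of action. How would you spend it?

Add ATPase-deficient EttA-EQ2 as a third condition beside buffer and active EttA, testing native and motif-neutralised versions of each mRNA. Unrescued ribosomes probably detach at these motifs, so deeper sequencing alone may reveal nothing. EQ2 can pin them there, although it also retains some at initiation. Pilot 5 µM, decreasing it if only start signals appear. Keep internal EQ2 peaks only when asparagine or glutamine substitutions abolish them under that same treatment. Assign P sites 15–16 nucleotides upstream and, since evidence for this approach is sparse, verify them with reporter point mutations.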